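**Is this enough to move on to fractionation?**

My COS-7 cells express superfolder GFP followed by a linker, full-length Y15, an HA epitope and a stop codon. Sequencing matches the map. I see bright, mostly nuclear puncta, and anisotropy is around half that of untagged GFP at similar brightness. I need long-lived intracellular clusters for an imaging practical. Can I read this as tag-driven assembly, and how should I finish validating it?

**Best answer**

Yes, that is the natural reading, and you can carry on with this plasmid.

When Y15 comes after its cargo, the thing to check is whether it forms the very end of the protein, because assembly can be weak there. Yours is followed by HA, so that concern does not arise and there is no reason to move the tag. Your cargo also suits imaging. Strictly monomeric fusions can cluster without showing spots, but superfolder GFP dimerizes weakly, which probably helps produce the puncta you see.

Finish with the routine checks.

1. Express your fusion alongside untagged GFP and a matching fusion with a proline substituted at the center of Y15. Keep expression comparable. The proline disrupts the β-strand, so this control tests whether clustering depends on the tag's structure.
2. Measure untransfected cells with the same settings and subtract their signal separately from the parallel and perpendicular channels.
3. Work out r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where I∥ and I⊥ are those corrected intensities and G accounts for unequal detection. A fall of about half is typical of a working fusion, because packed fluorophores pass energy among themselves.
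4. Set the images beside the numbers. Puncta with low r support assembly, while both controls should be diffuse with higher r.
5. Lyse the cells, centrifuge, and compare equivalent portions of pellet and supernatant. Look for a substantial share of your fusion in the pellet, with controls mainly soluble. Make sure the nuclei are lysed so that trapped protein does not mislead you. Co-precipitating two differently labeled fusions is an alternative.

The nuclear location is normal, and you only need an export signal if the practical requires cytosolic granules. The clusters are solid-like and recover very little after bleaching, which fits your need for lasting objects. Just avoid presenting them as liquid droplets.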